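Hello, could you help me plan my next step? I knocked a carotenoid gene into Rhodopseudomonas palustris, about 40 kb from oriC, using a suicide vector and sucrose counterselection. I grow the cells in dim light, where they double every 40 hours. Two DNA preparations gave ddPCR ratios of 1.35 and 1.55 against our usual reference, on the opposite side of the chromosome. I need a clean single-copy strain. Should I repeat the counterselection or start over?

Keep the strain for now, because one copy could give both readings. Your insert replicates early and your reference late, so growing cells contain more of the insert. The excess approaches 2^(C/τ), replication time over doubling time in the exponent. Forty-hour growth sounds safe only if you assume fast forks, and yours may be slow.

First, design an assay for a single-copy gene within 10 kb of the knock-in, outside both homology arms and absent from the vector. Duplex it with the insert on both preparations. Convert each channel using λ = −ln(negative/total droplets), and take λ_insert/λ_neighbor as your answer.

Second, harvest replicate wild-type cultures in the same light and growth stage. Measure the native site against that neighbor, provisionally expecting 1.0–1.2. Also measure neighbor/usual reference in both strains. This effect is documented only sparsely in slow growers, so that is your direct check.

If the insert matches baseline and both strains show similar positional excess, confirm by PCR across the locus and proceed. If it stays above baseline, test for backbone and extra insertions. Simply harvesting later may not remove the bias.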